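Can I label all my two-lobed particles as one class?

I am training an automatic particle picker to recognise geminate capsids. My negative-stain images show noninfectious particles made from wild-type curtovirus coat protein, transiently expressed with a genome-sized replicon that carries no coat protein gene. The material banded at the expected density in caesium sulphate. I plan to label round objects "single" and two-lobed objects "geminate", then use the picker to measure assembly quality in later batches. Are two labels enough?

Best answer: You need a third label, "double". Even wild-type protein, when expressed separately with full-length DNA, makes pairs of distinct isometric shells, probably linked by shared DNA. A protein with a broken geminate interface can make them in abundance, so your picker could pass a batch containing no geminates. The gradient would miss this too, as it mostly senses the proportion of protein to DNA.

Reserve "geminate" (G) for pairs whose halves meet along a straight line spanning the full particle width. Label two rounded outlines lacking that line "double" (D), and lone shells "single" (I). Keep uncertain objects in their own tally and out of the training set. If the seam is hard to see, compare two-dimensional class averages with a known geminate structure.

Have the software report both G/(G + D + I) and G/(G + D). Keep sample handling constant, because doubles appear to fall apart readily. These categories are an unvalidated safeguard, so check the picker against fresh images scored blind by hand. Until then, call its output "paired particles".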